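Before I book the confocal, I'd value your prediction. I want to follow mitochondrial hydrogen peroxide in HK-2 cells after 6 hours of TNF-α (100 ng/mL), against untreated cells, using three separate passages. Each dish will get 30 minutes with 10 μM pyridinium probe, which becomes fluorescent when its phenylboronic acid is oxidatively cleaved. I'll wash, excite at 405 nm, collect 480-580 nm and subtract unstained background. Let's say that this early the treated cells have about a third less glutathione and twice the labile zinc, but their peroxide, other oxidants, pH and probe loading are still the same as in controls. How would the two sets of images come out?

The pyridinium charge draws the probe into mitochondria, and fluorescence appears when an oxidant attacks the boron and cleaves it off. Peroxynitrite and hypochlorite do that much faster than peroxide, so I'd wonder about them after TNF-α, but you've specified that other oxidants are unchanged. What about the two things that do differ? Glutathione is a reductant and doesn't cleave arylboronic acids, and losing a third would matter mainly by letting oxidants rise, which hasn't happened. Zinc isn't redox-active, and even doubled, the labile pool is roughly nanomolar or less. With loading and pH matched, both sets should show similar mitochondrial fluorescence, giving a background-subtracted treated-to-control ratio near one across your three passages.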